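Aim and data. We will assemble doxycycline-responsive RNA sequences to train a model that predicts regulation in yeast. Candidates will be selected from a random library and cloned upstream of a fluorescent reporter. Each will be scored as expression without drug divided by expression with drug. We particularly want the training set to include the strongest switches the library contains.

Ordinarily we would use Capture-SELEX alone, but despite far outyielding column SELEX, it misses a rare, strong yeast switch in one doxycycline library, probably through poor pairing with the capture oligonucleotide. We will therefore compare bead retention of equal labelled amounts of a good docker and a known aptamer whose docking sequence is internally paired. Comparable retention will keep all effort on capture. Much lower retention of the folded aptamer will trigger an exploratory column selection alongside it, with late pools scored clone by clone regardless of mean activity and distinct hits added to the training set.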